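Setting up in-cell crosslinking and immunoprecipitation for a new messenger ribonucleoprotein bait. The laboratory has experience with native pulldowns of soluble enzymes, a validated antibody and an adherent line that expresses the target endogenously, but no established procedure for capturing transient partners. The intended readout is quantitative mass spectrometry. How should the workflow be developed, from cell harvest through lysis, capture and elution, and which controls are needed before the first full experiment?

I would start with mild formaldehyde crosslinking, which captures both protein and RNA contacts, and optimise by western blot before committing to mass spectrometry.

Compare 0, 0.1, 0.3 and 1% formaldehyde in PBS on washed monolayers for 10 minutes at room temperature. Quench with 250 mM glycine for five minutes and scrape cold. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS with protease and RNase inhibitors. Sonicate briefly and clear at 16,000 g.

Capture from 1 mg of lysate with about 5 µg of bead-coupled antibody for two hours at 4 °C. Wash four times, including once with 500 mM NaCl. Elute and reverse in SDS buffer at 95 °C for 20 minutes, then use SP3 cleanup for digestion.

Blot input, pellet, unbound and eluate, since fixation can make the bait insoluble or mask its epitope. Choose the lowest dose that improves recovery of a known partner. If none does, try DSP for 30 minutes at room temperature, omitting reductants until elution. The usual 0.5 to 2 mM can make large RNA-protein assemblies insoluble, so start near 10 µM and titrate over 0.5 to 100 µM, going higher if needed while the bait stays soluble.

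Pilot an identically crosslinked knockout control, or isotype IgG if unavailable, alongside an uncrosslinked IP. Add an RNase arm to flag RNA-dependent partners, remembering that resistance after fixation does not prove direct binding. Then run four biological replicates per condition.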